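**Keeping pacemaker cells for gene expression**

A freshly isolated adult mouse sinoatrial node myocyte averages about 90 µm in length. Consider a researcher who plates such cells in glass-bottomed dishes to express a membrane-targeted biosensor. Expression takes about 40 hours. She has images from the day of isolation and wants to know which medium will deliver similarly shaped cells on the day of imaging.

Suppressing contraction does not guarantee that shape will survive. In the familiar supplement, 10 mM butanedione monoxime, these cells become shorter and rounder over 40 hours, as unsupplemented cells do. Occasional cells escape, so selected micrographs can mislead.

The preferred supplement is 20 µM (S)-nitro-blebbistatin, which preserves both length and the spindle-shaped fraction. Unmodified blebbistatin, at about 6.5 µM, preserves length with a small loss of spindles, and its autofluorescence hampers FRET.

Seed cells on laminin with the inhibitor and 10% serum. Allow four hours at 37°C, then substitute serum-free medium carrying inhibitor and vector. Remove the inhibitor before testing function.

This advice rests on limited evidence, and results elsewhere are mixed. Confirm it by distributing each isolation among the candidate media and an inhibitor-free control. In random wide fields at 0 and 40 hours, count cells, measure midline lengths and calculate:

Spindle percentage = 100 × elongated cells / all cells, including rounded ones.

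Always report this alongside length, because a dwindling group of spindles can still measure normally.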